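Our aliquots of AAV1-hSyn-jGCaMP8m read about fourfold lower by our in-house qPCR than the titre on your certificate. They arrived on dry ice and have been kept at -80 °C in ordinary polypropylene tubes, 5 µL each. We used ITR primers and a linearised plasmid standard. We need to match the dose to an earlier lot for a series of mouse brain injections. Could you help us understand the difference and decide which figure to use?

For dose matching, use your own assay, with both lots measured on the same plate. A fourfold gap between laboratories is quite plausible from method alone, and your shipping and storage temperatures were appropriate.

The likeliest cause is calibration. ITR qPCR is sensitive to the standard's conformation, and supercoiled standards can give titres several times higher than linearised ones. DNase treatment and capsid lysis also matter. Send us both lot numbers so we can check whether the certificates used the same method.

The next possibility is real loss through adsorption, since 5 µL in ordinary polypropylene has a lot of surface contact. Vector also sticks during assay dilutions, so use low-binding plastics and diluent containing 0.001% Pluronic F-68.

Run a fresh aliquot of each lot at three dilutions in triplicate, ideally adding primers for WPRE if present. If both read about fourfold below their certificates, the offset is methodological and you can dose by their measured ratio. If only the new lot is low, suspect loss or a change in certification method, and request ddPCR on your aliquot and a retained sample.

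If none of the earlier lot remains, use the certificate figures provided their methods match, and compare expression in two or three mice first. Avoid simply injecting four times more, because excess GCaMP can harm neurons.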